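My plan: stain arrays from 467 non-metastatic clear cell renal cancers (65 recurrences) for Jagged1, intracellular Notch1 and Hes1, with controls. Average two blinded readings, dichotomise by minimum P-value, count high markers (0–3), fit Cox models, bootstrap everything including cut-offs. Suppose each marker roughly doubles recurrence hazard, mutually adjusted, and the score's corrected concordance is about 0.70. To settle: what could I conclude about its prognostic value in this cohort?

The obvious reading is that more high markers means greater recurrence risk, with moderate discrimination. A simple count could lose information if one marker dominated or acted in the opposite direction. Here, each roughly doubles the hazard after mutual adjustment, so fitted weights would be nearly equal, and estimating them from 65 recurrences would mostly add noise. The bootstrap also repeats cut-off selection, so the concordance allows for that optimism.

The reading holds: the score is prognostic in this cohort. Each additional high marker roughly doubles the hazard, and in about 70% of comparable patient pairs the score correctly ranks who recurs first, counting ties as half.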